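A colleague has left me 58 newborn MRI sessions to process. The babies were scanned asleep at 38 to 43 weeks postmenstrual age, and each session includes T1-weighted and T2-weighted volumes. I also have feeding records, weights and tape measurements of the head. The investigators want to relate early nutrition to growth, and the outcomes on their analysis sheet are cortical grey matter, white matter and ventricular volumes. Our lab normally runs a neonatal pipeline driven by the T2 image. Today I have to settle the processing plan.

Seeing newborns and T2 together makes me pause, so I should pin down when that combination causes trouble. It does so when Betsurf is fitting the outside of the scalp. Supplying T2 alongside T1 can make that surface substantially worse, perhaps because the skin edge is less distinct on T2. If I were building a head surface, I would begin with a thresholded T1.

All three outcomes on this sheet lie inside the brain, however. Nothing I deliver depends on locating the boundary between skin and air. In the largely unmyelinated newborn brain, T2 generally separates grey and white matter better than T1 does, and it shows the ventricles clearly. The lab's normal route is the right one.

First I will review every session for movement and incomplete brain coverage, recording the reason for each exclusion. A clipped patch of skin is acceptable provided the brain and surrounding fluid are intact.

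Next I will correct the T2 for intensity inhomogeneity, extract the brain and check that the mask keeps the whole cortex and cerebellum. I will rigidly register the T1 to it as a second view for doubtful regions.

Then I will run our T2 tissue segmentation with an atlas suited to these ages. I will inspect the labels in axial, coronal and sagittal views, especially where voxels mixing cortex and fluid can be mistaken for white matter. Failures will be corrected or excluded before I open the feeding records.

For each tissue, I will multiply the number of labelled voxels by the voxel volume in cubic millimetres and divide by 1,000 to get millilitres. Finally, I will plot the volumes against age at scan, revisit any outlying images and send the table to the investigators.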